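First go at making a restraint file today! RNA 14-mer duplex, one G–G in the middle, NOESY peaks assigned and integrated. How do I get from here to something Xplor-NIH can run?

Turn your volumes into generous distance ranges, then add hydrogen bond and torsion restraints in separate files.

- Calibrate a short-mixing NOESY against pyrimidine H5–H6 (2.45 Å), using r = 2.45 × (Vref/V)^(1/6). Bin distances as 1.8 to 3.0, 1.8 to 4.5 or 1.8 to 6.0 Å, using the loosest for overlapped or exchangeable protons.
- Write lines like `assign (resid 3 and name H8) (resid 2 and name H2') 2.4 0.6 0.6`. The numbers are the distance and its minus and plus allowances.
- Add hydrogen bonds and weak planarity for Watson–Crick pairs confirmed by iminos.
- Give the regular stems A-form torsions within about 20 to 30°, with C3′-endo sugars where H1′–H2′ couplings are small.
- Start the G–G as a Hoogsteen pair, calculating syn/anti and anti/syn separately with its backbone free. Bond the anti imino to the syn O6 and the anti amino to the syn N7, leaving the syn imino exposed. An H8–H1′ NOE rivalling H5–H6 indicates syn, but swapping between orientations can weaken it, so don't restrain weak peaks as anti or convert broad ones to distances. If unsure, trap one orientation with N1-methylguanosine and look for a downfield syn C8 with the remaining iminos barely moved.

Generate the PSF and extended coordinates, numbering the strands 1 to 14 and 15 to 28 with no bond between them. Check your atom names against the PSF, especially the 2′ proton and hydroxyl. If the duplex is self-complementary, enter restraints for both strands, keeping one mismatch guanine syn and the other anti.

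Adapt the RNA example scripts in the eginput directory and run ten structures first. Recheck violations above 0.5 Å against the spectrum, then run 100 and keep the best 10 to 20.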